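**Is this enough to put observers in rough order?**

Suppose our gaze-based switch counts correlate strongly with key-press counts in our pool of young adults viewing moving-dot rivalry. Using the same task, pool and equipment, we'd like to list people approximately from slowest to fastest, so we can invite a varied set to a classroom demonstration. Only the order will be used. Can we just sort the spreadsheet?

You can. Trouble arises when people need actual rates or the size of a group difference, since at least one gaze-based detector pulls slow and fast switchers toward the middle while keeping a high correlation.

You only need an approximate order, and squeezing a scale doesn't itself rearrange the people on it. A strong correlation in the same task and population is therefore the relevant validation. Close neighbours may swap places through ordinary measurement noise, which won't matter for a demonstration. Sort by the gaze-based rate and send your invitations.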